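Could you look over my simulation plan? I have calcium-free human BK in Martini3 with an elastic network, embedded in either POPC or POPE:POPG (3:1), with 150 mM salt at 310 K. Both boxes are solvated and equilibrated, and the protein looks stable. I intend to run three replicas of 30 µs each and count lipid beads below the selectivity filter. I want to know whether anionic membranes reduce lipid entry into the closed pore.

Add a water-excluded version of each membrane, giving four conditions. Calcium-free BK usually dewets in atomistic simulations, but yours may stay wet, possibly because the network prevents narrowing. A wet pore can show a composition effect that disappears when drying lets much more lipid in.

For the dry versions, delete the cavity water and apply V = ½k(R − r)² to water beads only, wherever their distance r from the cavity centre is below R. Start at R = 1.1 nm and tune R and k until only the cavity stays dry. The sphere is fixed in space, so restrain the backbone at about 1 kJ/mol/nm² in all four conditions.

Build your replicas independently, and count water, headgroups, tails and distinct lipids. A few headgroups among water do not establish block. Report the membrane difference separately for wet and dry pores, tentatively reading them as intermediate and fully closed. Add pure POPE before crediting charge.

This approach rests on sparse sampling of one channel, so measure hydration with your own network.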